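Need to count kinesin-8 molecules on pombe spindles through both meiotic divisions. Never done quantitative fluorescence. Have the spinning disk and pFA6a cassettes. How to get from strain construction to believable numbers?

I'd tag Klp5 and Klp6 at their own loci and compare their spindle intensity with a standard of known copy number carrying the same fluorophore.

- Add C-terminal monomeric GFP using pFA6a primers with 80 bases of homology, making a separate h90 strain for each motor. Include mCherry-Atb2 for staging. Confirm both junctions, full-length protein on a blot, and normal TBZ sensitivity, spindle length and spore viability.
- Request several calibration strains from Wu and Pollard, matching their fluorophore or retagging those proteins with yours. Plot whole-cell intensity against published molecules per cell to get intensity per molecule.
- Mate on SPA for roughly 12 to 16 hours at 25°C, then mount on 2% agarose in nitrogen-free EMM. Include zygotes with only mCherry to measure autofluorescence and bleed-through.
- Tagged motors can be partly defective in meiosis I despite normal growth and spores, since faulty spindles often finish dividing. To see whether yours are, film about 20 tagged and 20 mCherry-only zygotes through both divisions, using neighbouring mitoses to check for medium effects. Compare each phase's duration and spindle length, watching for the long spindles and delayed anaphase of kinesin-8 loss. Count in phases that match, and try another tag for the rest.
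- Start with a 100x high-NA objective, 100 to 200 ms exposures and 0.3 µm steps through the whole cell. Avoid saturation, and image standards every session at identical settings.
- Subtract camera offset and correct uneven illumination with a dye slide. In Fiji, measure integrated spindle intensity on sum projections, subtracting nearby nuclear background scaled to the same area. Maximum projections won't give valid counts.

For counting, take one stack per cell, staging by spindle number and length, so bleaching doesn't masquerade as fewer motors in meiosis II. Aim for about 30 spindles per stage in each of three independent matings. If you need individual histories, film every two to three minutes and correct for measured bleaching.

Before trusting the numbers, treat one standard as an unknown. Recovering it within 20 to 30% is respectable. Klp5 and Klp6 form a heterodimer, so their spindle counts should also roughly agree, with each GFP representing one dimer.

If your spindles are much dimmer than the standards, 60- or 120-copy GFP nanocages are a better match. Either way, practise on mitotic cells first, where spindles are easy to find.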